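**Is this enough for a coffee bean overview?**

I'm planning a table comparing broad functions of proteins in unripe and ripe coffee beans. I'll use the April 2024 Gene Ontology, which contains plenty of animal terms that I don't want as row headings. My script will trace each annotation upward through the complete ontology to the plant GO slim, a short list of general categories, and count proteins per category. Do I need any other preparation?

**Best answer:** No, your plan suits that table. Annotations go missing from this release when people cut out terms barred from green plants together with their descendants. That operation takes some curated Arabidopsis root annotations with it, which is why it calls for comparing the deletions with curated records first.

Your script travels upward through the complete ontology and cuts no branches. Every annotation keeps its paths to broader terms, while the slim supplies headings suited to plants. Map the proteins, count each once per category, and make the table.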